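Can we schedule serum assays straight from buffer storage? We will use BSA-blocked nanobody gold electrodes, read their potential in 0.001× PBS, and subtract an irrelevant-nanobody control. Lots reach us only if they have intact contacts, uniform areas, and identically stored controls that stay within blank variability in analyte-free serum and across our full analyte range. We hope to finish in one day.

Best answer: Most people would worry about serum salts screening the protein's charge, but your dilute reading buffer deals with that.

The subtler issue is whether the reference behaves as the arithmetic assumes. Scaling RNA counts by total reads, for instance, can manufacture correlations between genes that don't track the total. With nanobody electrodes, trouble arises when proteins shift a blocked control, even without staying bound, and subtraction turns the shift into signal.

Your lot criteria test exactly that, using both matrix and analyte. Controls that pass need no overnight lysozyme conditioning. Book the single day, take the electrodes from buffer, record baselines and subtract as usual.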